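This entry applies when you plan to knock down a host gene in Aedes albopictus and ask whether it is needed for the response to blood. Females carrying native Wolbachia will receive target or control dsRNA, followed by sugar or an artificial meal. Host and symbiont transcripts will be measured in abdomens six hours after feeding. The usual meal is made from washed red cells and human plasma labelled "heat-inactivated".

1. **Add an unheated meal to both dsRNA arms.** Wolbachia transcripts in this species rise above sugar-fed levels at six hours with unheated plasma, but not with heated plasma. Heating also changes hundreds of host genes. With the usual meal alone, you could dismiss a knockdown as ineffective when the controls had no response for it to block.

2. **Prepare both plasmas from one untreated batch.** Heat half at 56°C for 30 minutes and reserve the rest. Using separate batches would confuse donor or lot differences with heating. If loss of complement is behind the effect, the unheated half preserves the relevant activity, but you need this control even if the cause lies elsewhere.

3. **Match the cells.** Combine 500 μL of either plasma with 500 μL of the same washed red cells, so that heating is the only difference in preparation.

4. **Use one cohort.** Divide each dsRNA arm among sugar, heated and unheated diets. The six resulting groups then share their age and rearing history.

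5. **Sample together.** Collect about four pools of five abdomens per group at six hours to provide biological replication. If you add a later time, include every diet again, since the effect of heating may not be the same by then.

6. **Measure the right molecule.** Assay host targets and Wolbachia groEL by RT-qPCR against a host reference such as RP49. Transcript levels do not count bacteria, so claims about density require DNA qPCR.

7. **Compare the meals directly within each arm.** Calculate confidence intervals, because a nonsignificant difference alone does not show equivalence. Then assess the knockdown under each diet. Retain both meals, as each elicits some responses that are not detected with the other.

8. **Decide what to carry forward.** Use the heated meal alone, and name it in the conclusion, only when it is itself the subject or the intervals exclude differences relevant to your readouts. For this screen of host and Wolbachia responses to blood, keep all six groups and report the knockdown result separately for each meal.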